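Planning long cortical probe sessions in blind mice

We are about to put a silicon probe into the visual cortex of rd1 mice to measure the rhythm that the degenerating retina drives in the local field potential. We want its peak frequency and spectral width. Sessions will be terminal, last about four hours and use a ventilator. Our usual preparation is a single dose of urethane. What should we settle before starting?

Switch to ketamine/xylazine (87.5 and 10 mg/kg intraperitoneally), topping up with 10% ketamine doses before the first hour ends and regularly thereafter. Your probe inherits whatever the anaesthetic does to the retinal rhythm. Urethane drags it down to 7-8 Hz and shrinks its width to roughly 1 Hz. Ketamine/xylazine gives 10-15 Hz, in line with isolated retina, and a width near 5 Hz, even in paralysed, ventilated mice. Avoid diazepam, which nearly abolishes it. Direct evidence is limited, so check your first cortical spectra against a simultaneous corneal recording.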